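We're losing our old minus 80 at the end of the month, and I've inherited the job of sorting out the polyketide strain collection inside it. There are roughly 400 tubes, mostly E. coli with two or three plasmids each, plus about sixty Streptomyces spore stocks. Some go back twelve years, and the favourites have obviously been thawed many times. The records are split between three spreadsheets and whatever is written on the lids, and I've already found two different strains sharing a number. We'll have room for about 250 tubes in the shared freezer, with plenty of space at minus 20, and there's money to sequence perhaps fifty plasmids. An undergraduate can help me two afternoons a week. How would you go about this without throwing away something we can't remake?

I'd rank everything by how hard it is to remake. Keep all sixty Streptomyces stocks, then E. coli with chromosomal changes, unique plasmids or published results. Ordinary hosts carrying available plasmids can be retransformed, so archive that DNA at minus 20.

Have the undergraduate photograph lids and record positions, working on dry ice. Merge the spreadsheets and give every tube a new number, treating duplicates as different until checked.

Spend the fifty runs on whole-plasmid sequencing of irreplaceable or ambiguous constructs, especially repetitive synthase genes. Separate mixed plasmids by retransformation first. Restock the favourites from their least-thawed copies, checking production, and start Streptomyces viability checks now, since sporulation can take two weeks.

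Circulate the discard list, give unresolved tubes any spare slots, and back up the essentials in another building.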